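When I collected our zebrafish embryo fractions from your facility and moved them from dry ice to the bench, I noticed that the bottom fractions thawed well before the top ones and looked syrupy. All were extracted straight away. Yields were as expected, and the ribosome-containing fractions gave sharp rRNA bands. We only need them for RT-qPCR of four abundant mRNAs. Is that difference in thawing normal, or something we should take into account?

That's normal, and you don't need to correct for it. The bottom fractions contain the most sucrose, which lowers their melting point and leaves less ice to melt, so they thaw first and look syrupy. With prompt extraction, expected yields and sharp rRNA bands, you can go ahead with the RT-qPCR.

If you ever take just part of a thawed fraction, mix it well first, because freezing distributes the sucrose and RNA unevenly.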